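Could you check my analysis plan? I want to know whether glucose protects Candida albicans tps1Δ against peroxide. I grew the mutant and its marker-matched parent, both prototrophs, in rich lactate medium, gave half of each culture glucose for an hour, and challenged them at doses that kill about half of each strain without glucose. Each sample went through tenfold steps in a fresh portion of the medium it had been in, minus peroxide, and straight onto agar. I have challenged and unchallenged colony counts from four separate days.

A hasty verdict would throw out these counts because the strain cannot make trehalose, and would cost you a sound experiment.

The worry applies when tps1Δ cells are diluted in phosphate-buffered saline (PBS). They can die there within 20 minutes, apparently from hypoosmotic shock. If peroxide or glucose changes the fraction lost, dividing by an unchallenged control leaves a bias that can pass for protection. Such work needs a diluent test and a repeat, usually in 1 M sorbitol.

Your cells, however, stayed in their own medium until plating. They never met the buffer, and growth medium is the very reference against which another diluent would be judged. Go ahead with the ordinary analysis.

1. Choose plates with roughly 30 to 300 colonies. Calculate colony-forming units per ml as colonies × dilution factor / ml plated.
2. For each strain, day and pretreatment, divide the challenged value by its own unchallenged value. Glucose-fed cells need the glucose-fed denominator, since they may have grown more during that hour.
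3. Within each strain and day, divide survival with glucose by survival without it, at the same peroxide dose. A ratio above one indicates protection, and a ratio below one indicates sensitization.
4. Take logarithms of the four daily ratios, calculate their mean and 95% confidence interval, and transform back. Treat days as the replicates, averaging any duplicate plates first.
5. Confirm that the parent shows protection, then report the mutant's ratio beside it. State both doses, because raw survival at different doses is not directly comparable.

Your matched prototrophs avoid complications from uridine auxotrophy, and your doses leave room for survival to rise or fall. If glucose helps the parent and clearly fails to help the mutant, you can report that the protection depends on TPS1 under these conditions.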